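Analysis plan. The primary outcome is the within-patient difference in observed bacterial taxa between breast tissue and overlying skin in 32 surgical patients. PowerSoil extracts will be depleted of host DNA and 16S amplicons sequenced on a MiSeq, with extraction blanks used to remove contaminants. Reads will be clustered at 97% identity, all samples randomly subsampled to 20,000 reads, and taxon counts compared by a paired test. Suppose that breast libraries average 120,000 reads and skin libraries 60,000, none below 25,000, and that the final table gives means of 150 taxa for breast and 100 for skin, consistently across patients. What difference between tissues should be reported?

Let's follow a bacterial 16S gene from the patient to the table. We first lose some in cells that resist lysis, then more during host depletion and through primer mismatches. Both tissues take the same route, so we are comparing the taxa this method recovers.

Along the way, the gene picks up company. Breast tissue holds few bacteria, so reagent DNA can claim more of its reads. To explain the gap, though, about 50 extra contaminant taxa per breast sample would have to escape the blank filtering. Some may, but recurring reagent contaminants are what blanks catch best.

During PCR and sequencing, our gene can turn into erroneous variants, most of which 97% clustering folds back in. Breast then has twice the reads, giving rare taxa and remaining errors more chances to appear. That could matter greatly if we counted whole libraries. However, we draw 20,000 reads from each, which gives a taxon at a given relative abundance essentially the same chance of detection in either. Every library clears that threshold, so we keep all 32 pairs.

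We should report that breast tissue had on average 50 more observed taxa than paired skin, 150 versus 100, or 50% more, at 97% identity and 20,000 reads, with the paired confidence interval and test result.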